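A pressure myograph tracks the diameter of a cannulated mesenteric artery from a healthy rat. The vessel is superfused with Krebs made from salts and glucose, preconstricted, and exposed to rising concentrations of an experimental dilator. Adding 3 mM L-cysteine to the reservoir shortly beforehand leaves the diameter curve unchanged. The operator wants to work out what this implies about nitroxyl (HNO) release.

Diameter reflects whichever dilator reaches the muscle. Curves therefore coincide either when HNO is absent or when cysteine fails to intercept it. Without a chelator, even freshly added cysteine can fail against a known HNO donor, so overlap cannot distinguish these possibilities.

EDTA restores inhibition, although the evidence covers just one donor in this artery. Superfuse with about 26 µM throughout, confirm that five minutes of cysteine pretreatment inhibits Angeli's salt, and retest the dilator alongside it. A rightward shift or smaller maximal dilation then supports HNO involvement without proving it.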